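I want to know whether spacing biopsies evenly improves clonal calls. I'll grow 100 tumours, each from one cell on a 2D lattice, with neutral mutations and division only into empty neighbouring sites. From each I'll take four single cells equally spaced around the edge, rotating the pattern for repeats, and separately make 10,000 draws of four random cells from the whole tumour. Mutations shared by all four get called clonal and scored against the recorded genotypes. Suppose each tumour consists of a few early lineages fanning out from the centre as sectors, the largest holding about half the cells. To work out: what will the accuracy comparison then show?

Let's follow a cell as the tumour grows. It divides while it has an empty neighbour, then becomes enclosed and keeps its genotype. Its relatives at the front continue dividing and carry the same early mutations outwards as a sector. Every cell has the true clonal mutations, so we make an error only when all four samples also share a subclonal one.

For random draws, all four land in the largest lineage with probability one half to the fourth power, about 6%. The other lineages add a little, bringing the total to 12.5% at most if there are just two equal halves. Four equally spaced edge cells span three quarters of the circumference, so a sector covering about half cannot contain them all, however we rotate the pattern.

We should ask whether using edge cells biases this. They have been through more divisions and carry more mutations, but private mutations drop out when we take the intersection. Lineages can also be lost from the front, making the rim less diverse than the interior. To matter, though, one lineage would have to span about three quarters of the rim, which is unlikely for persistent sectors whose largest holds half the cells.

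We should therefore see evenly spaced samples giving essentially 100% correct calls, against roughly 88 to 94% for random samples. The gain comes from spacing, which prevents all four cells from falling in one sector. Random draws confined to the edge should score about the same as those from the whole tumour.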